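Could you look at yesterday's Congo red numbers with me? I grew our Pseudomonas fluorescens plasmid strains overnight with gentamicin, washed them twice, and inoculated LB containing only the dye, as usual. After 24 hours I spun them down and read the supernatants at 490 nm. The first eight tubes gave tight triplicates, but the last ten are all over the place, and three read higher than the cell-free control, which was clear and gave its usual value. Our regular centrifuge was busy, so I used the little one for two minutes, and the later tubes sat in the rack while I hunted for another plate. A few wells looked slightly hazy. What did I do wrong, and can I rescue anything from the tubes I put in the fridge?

Most likely you carried over dye-coated cells. The short spin left loose pellets, which dispersed while the tubes waited. Cells scatter light at 490 nm, explaining the haze and readings above your control.

Respin the saved tubes at about 15,000 g for ten minutes, immediately transfer the top 200 µL, and check for bubbles. Read at 490 and around 700 nm, where the dye barely absorbs. If the 700 value exceeds the control's, spin again.

Reread all eighteen tubes and the control together. If the first eight match yesterday's values, the rest are probably usable, provided the cells weren't disproportionately removed. Binding can shift overnight, so repeat for publication, transferring each batch straight after spinning.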